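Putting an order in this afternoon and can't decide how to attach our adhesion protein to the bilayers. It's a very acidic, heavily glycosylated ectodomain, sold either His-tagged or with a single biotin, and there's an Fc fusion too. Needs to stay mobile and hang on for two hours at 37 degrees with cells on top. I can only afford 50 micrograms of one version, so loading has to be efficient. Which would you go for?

Order the singly biotinylated version and attach it through streptavidin. It loads at low nanomolar concentrations and will easily last two hours at 37 degrees. A very acidic His-tagged protein can load poorly on negatively charged nickel-NTA bilayers and leach off in medium, while the Fc fusion is a dimer, which changes avidity.

- Use DOPC with 0.05 to 0.1 mol% biotin-cap-PE, since crowded streptavidin loses mobility.
- Block with biotin-free BSA, add streptavidin at 5 µg/ml for 20 minutes, and wash thoroughly, since any left in solution will steal your protein. Avoid avidin, which sticks to cells and acidic proteins.
- Start with protein at 1 µg/ml for 45 minutes in buffer with 150 mM NaCl. At 100 microlitres per well, that uses just 0.1 micrograms.
- Finish loading before adding serum or medium, which can contain free biotin.
- Check mobility by photobleaching at 37 degrees, using fluorescent streptavidin to spare your protein, and freeze the stock in small aliquots.

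Before paying, confirm that the biotin is site-specific and at the membrane-proximal end, and that free biotin has been removed. If it is at the wrong end, I'd take a correctly placed His tag, ideally His10, on 2 to 5% nickel-NTA lipid in serum-free buffer.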